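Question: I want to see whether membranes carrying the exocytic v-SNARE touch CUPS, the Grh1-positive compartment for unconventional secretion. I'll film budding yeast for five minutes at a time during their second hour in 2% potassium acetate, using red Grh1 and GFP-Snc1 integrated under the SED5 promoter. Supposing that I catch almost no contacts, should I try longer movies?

Best answer: An encounter can only be scored if both parties are visible, and you have labelled just one of two proteins that could reveal it. If that one gives no distinct signal under your conditions, extra footage won't help.

At this expression level, acetate leaves over 95% of cells without GFP-Snc1 foci, so you could dismiss contacts that really occur. Its paralog behaves differently, for no established reason: GFP-Snc2 remains bright on enlarged trans-Golgi compartments and also labels small structures.

Tag SNC2 at its own locus with one N-terminal GFP, keeping your promoter. Take whole-cell stacks roughly every ten seconds, and expect brief CUPS contacts in something like one cell in eight. To identify the large green puncta, check their overlap with Drs2-3×mCherry in a companion strain. Use that or another integral protein, such as Tlg2, because peripheral Golgi markers can let go during starvation.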